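A bare ring of agar surrounds a spot of sulfonamide, two days after a pool of E. coli mutants was spread on the plate. With most antibiotics, resistant colonies would be showing by now. These need about a week, because the drug still slows them. A deadline borrowed from quicker cases makes a late response look like none.

Keep that plate in mind as we turn to your plan.

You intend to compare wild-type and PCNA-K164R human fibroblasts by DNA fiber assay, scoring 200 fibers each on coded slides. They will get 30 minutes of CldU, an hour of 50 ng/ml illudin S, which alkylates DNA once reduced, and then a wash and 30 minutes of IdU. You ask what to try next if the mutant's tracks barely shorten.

I would first question when you take the reading, because any effect that builds gradually looks small if measured early. Your IdU pulse is the two-day inspection, and fork slowing is the colony yet to appear. The difference is that your latecomer is a defect, so haste would make the mutant look healthy.

Illudin S's effect on replication keeps developing for hours after washout, probably because activation delays lesion formation. Keep your 25 µM CldU pulse before treatment, but after removing the drug, leave the cells for three hours without drug or label. Then give 250 µM IdU for 30 minutes. Don't wait generously, as you could with plates, since fork collapse may intrude by six hours.

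You will lose your neatly joined tracks, and the delay is worth it. Measure the colors separately, and compare median IdU length with median CldU length, including vehicle controls given the same gap.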